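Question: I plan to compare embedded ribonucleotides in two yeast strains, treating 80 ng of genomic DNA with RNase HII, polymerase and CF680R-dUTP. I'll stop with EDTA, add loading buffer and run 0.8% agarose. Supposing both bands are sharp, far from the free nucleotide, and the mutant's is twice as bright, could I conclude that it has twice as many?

Best answer: You would be assigning all the light in a band to one substance. Different substances can migrate alike, and the expected one is then overcounted. Blots of the cell-death protein gasdermin D have this trouble: two fragments run almost together, and measuring both overstates the pore-forming one.

In your lanes, any shared extra fluorescence pulls the ratio towards one, so twofold could conceal a much larger difference.

Expect such an extra with CF680R-dUTP, whose fluorescent impurities travel with genomic DNA however sharp the band looks. Put all reactions through P30 gel-filtration spin columns before loading, including no-DNA and no-polymerase controls, which should come out nearly blank. Normalize to recovered DNA, and subtract matched reactions without RNase HII before comparing strains.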